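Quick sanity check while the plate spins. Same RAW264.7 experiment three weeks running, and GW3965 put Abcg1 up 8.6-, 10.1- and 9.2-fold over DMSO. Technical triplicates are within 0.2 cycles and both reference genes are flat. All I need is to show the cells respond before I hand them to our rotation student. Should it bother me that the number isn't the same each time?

No, that's very good agreement, and your cells clearly respond. The gap between 8.6- and 10.1-fold is only about 0.23 cycles, much the same as the spread in your technical triplicates, and separate weeks usually differ by more. Go ahead and hand them over.

Give the student your GW3965 concentration, treatment time and the passage number, and tell them to expect roughly ninefold induction of Abcg1, so they have a benchmark for their first run.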